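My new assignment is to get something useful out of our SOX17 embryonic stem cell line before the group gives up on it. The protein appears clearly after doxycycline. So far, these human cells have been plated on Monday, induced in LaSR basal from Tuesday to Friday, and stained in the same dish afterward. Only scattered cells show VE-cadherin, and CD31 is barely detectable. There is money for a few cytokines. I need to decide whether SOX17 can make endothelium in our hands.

The usual move would be to add VEGF or FGF2 to the same dishes, but that leaves the cells unpassaged, which may be the main obstacle. Replating alone can bring SOX17 cultures from almost no VE-cadherin to nearly half positive. FGF2 chiefly supplies CD31 in replated cells, and I can't assume it rescues undisturbed ones.

So I'll induce at about 10% confluence with at least 500 ng/mL doxycycline. Two days in, I'll lift the cells with Accutase and seed about 18,000 per cm² onto laminin-511 fragment, adding 5 µM Y-27632 and keeping doxycycline on. Untouched and uninduced dishes will run alongside, since the benefit is known mainly from one line and some lines manage without it.

I'll do this in LaSR basal, mTeSR and plain DMEM/F12 with everything else matched. Base medium can shift ETV2 conversion about threefold, though SOX17 may have different preferences.

Once I know which combination gives the most VE-cadherin-positive cells per starting cell, I'll add 25 ng/mL FGF2 from day 2 and look for CD31. The verdict on SOX17 waits until then.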